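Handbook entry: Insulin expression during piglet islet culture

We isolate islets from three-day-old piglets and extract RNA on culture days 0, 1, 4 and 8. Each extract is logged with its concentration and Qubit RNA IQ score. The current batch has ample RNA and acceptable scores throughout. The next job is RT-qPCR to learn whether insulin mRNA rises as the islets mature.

1. Presume days 0 and 1 are degraded, probably by acinar RNase. Expect an RNA integrity number (RIN) around 2 to 3.
2. Run every extract on a Bioanalyzer before reverse transcription, because IQ can pass RNA that barely amplifies.
3. Require similar RINs, ideally 7 or more, and exclude those below 5. Otherwise, improving integrity can mimic rising insulin.
4. Trust IQ alone only after matching it against RIN and reference-gene Ct in both intact and badly degraded islet RNA. Evidence on its failures is limited, so check locally.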